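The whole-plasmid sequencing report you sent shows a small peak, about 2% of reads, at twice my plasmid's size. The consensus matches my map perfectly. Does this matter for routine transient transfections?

No, that's fine for routine transient transfections. A peak at exactly twice the size is almost certainly a plasmid dimer, two copies joined by recombination in E. coli. Small amounts are common, and a dimer carries the same sequence and still expresses your insert, so use the prep as it is.

If the proportion climbs substantially in later preps, retransform into a recA-deficient strain such as DH5α or NEB Stable and pick a few single colonies. Run the minipreps uncut on a gel and keep one that is mostly supercoiled monomer. A restriction digest won't distinguish them, because monomer and dimer give identical fragments.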